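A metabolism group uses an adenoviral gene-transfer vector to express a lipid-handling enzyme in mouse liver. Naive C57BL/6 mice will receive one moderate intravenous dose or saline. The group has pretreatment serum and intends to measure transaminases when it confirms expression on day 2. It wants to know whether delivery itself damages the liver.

Intravenous delivery exposes the liver first to capsids and later to vector gene products. Capsids can destroy Kupffer cells, while expression can bring later, sometimes severe, injury. Because released enzymes clear from blood, day 2 can miss the first event, and an early sample precedes the second. It follows that ALT, AST and LDH need measuring against saline at both roughly 12 and 48–72 hours. These times are borrowed from Δ24 vectors, for which results are mixed, so test them in your system with a 6, 12, 24, 48 and 72 hour series.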